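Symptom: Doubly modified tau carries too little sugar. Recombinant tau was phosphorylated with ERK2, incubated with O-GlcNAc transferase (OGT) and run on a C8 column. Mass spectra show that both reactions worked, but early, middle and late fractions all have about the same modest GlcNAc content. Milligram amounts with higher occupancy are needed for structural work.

Likely cause: The kinase was used too early. C8 enriches O-GlcNAcylated tau while it is unphosphorylated, but expect no detectable enrichment once it carries even four or five phosphates. The mixture of phosphoforms probably hides the sugar's small retention shift.

Remedy: Start again with unmodified tau.

1. Incubate about 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.
2. Heat at 75°C for 15 minutes, centrifuge, and collect narrow C8 fractions of the supernatant.
3. Divide each fraction's mass gain by 203 Da to obtain its mean GlcNAc count, and pool the richest.
4. Dry, desalt and redry the poor fractions, then glycosylate and fractionate them again.
5. Desalt the combined rich pools and phosphorylate them with ERK2. Keep all the product.

This order gives up a roughly 1.4-fold boost in glycosylation from prior phosphorylation, but it lets you enrich, and the sugar barely changes ERK2's total phosphate addition. The net gain is not well quantified, so compare the new batch's GlcNAc count with the old one's.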